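Different molecules that travel alike are easily recorded as one. Certain enzymes, for example, lengthen chains by alternately adding a neutral sugar and a charged unit. On an anion-exchange column, these additions shift short chains in opposite directions and can cancel. Product emerges with starting material, so an unmoved peak conceals a changed mixture.

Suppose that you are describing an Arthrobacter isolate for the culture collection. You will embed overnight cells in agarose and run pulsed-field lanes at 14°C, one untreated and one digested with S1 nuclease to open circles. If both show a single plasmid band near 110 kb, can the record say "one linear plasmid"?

An unmoved band, like that peak, can gain an occupant unnoticed. The newcomer here would be a similarly sized circle, held in the well until S1 releases it to run with the visible plasmid. Your count is therefore a minimum. Shape also remains open, because some circles band untreated. Unlike the sugar chains, these molecules can be distinguished by hybridization.

1. Record "at least one plasmid of about 110 kb, possibly linear".
2. Sequence the isolate and make a specific probe for each replicon.
3. Blot both lanes with their wells. Signal that moves from well to band after S1 identifies a retained circle.
4. Cut each plasmid once, well away from any putative ends. Score one full-length fragment as circular and two shorter fragments as linear.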